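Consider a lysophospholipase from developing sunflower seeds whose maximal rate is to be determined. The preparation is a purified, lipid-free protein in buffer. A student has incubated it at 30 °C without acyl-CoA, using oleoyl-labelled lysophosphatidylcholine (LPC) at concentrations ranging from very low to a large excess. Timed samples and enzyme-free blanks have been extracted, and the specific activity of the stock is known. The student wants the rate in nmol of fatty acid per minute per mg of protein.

The LPC dose needs special care when the question is how membranes divide their LPC between hydrolysis and transacylation. Microsomes carry a pool of their own, and greatly exceeding it may shift the main product from phosphatidylcholine to free fatty acid. That pool also dilutes the label, while other membrane enzymes can move label onward into diacylglycerol.

This preparation is purified and contains no lipid. It has no pool to match, no unlabelled LPC to dilute the stock and no accompanying membrane enzymes. A maximal rate calls for saturating substrate, so the ordinary analysis is correct.

1. Separate each extract by thin-layer chromatography beside standards. Count the LPC and free fatty acid bands, and scan the rest of the lane to confirm that the label is accounted for.
2. Convert the counts to disintegrations per minute (dpm), allowing for the fraction of extract loaded. Subtract the fatty acid value of the enzyme-free blank at the same concentration and time.
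3. Divide the net dpm by the stock specific activity, in dpm/nmol. This gives nmol of fatty acid directly, since each hydrolysis releases one chain.
4. Plot product against time for every concentration. Take the slope of the early, linear portion, preferably before a tenth of the substrate has been used.
5. Divide each slope by the mg of enzyme in the tube.
6. Plot these rates against LPC concentration. If the curve is hyperbolic, fit v = Vmax[LPC]/(Km + [LPC]), and check that the highest concentrations approach a plateau.

LPC forms micelles, so describe the fitted constants as apparent values and state the buffer, temperature and concentration range. The tubes with abundant substrate belong in the analysis, because they define the plateau that the student set out to measure.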